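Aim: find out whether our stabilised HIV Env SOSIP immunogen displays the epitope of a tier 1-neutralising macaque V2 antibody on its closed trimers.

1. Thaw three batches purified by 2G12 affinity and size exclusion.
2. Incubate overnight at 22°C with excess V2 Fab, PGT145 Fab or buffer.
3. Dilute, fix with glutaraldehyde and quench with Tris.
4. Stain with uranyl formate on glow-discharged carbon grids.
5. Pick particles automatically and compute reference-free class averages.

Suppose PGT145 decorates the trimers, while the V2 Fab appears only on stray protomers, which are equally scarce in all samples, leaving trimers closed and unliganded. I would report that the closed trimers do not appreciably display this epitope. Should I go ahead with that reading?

An empty trimer on a grid could mean that the Fab never bound, or that the evidence of binding disappeared before we looked. The most serious possibility is that the V2 Fab binds trimers and pulls them apart overnight, leaving decorated protomers beside untouched survivors. But that predicts more protomers with V2 Fab than with buffer, and here they are equally scarce. PGT145 could stabilise trimers, so the buffer sample is the comparison that matters, and it points to the Fab binding protomers that were already there.

Could the Fab be inactive, or have fallen off during dilution, fixation or acidic staining? PGT145 alone would not settle that, since it has its own affinity and cross-linking behaviour. However, the V2 Fab remains on protomers in the very same sample, so it is active and its complexes can survive the preparation. A much weaker, fleeting contact with trimers could still be lost, but the word "appreciably" allows for that. Glutaraldehyde comes after the overnight incubation, so it cannot have hidden the epitope during binding.

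We should also ask whether we selected the answer. Purification with 2G12 relies on outer-domain glycans, so it should not favour a particular apex conformation as PGT145 purification might. Class averaging can miss rare or flexible complexes, but this processing recovers both an apex-bound Fab and scarce decorated protomers, making widespread unseen binding unlikely. Excess Fab and an overnight incubation also give slow binding a fair chance. Finally, the result makes structural sense, since an antibody limited to tier 1 viruses may well recognise a form of V2 that is buried or differently folded in the closed apex.

I would go ahead with the reading as planned. We can be fairly confident that the closed trimers do not appreciably display this epitope under these conditions, and the risk that disassembly or preparation concealed substantial binding looks low.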